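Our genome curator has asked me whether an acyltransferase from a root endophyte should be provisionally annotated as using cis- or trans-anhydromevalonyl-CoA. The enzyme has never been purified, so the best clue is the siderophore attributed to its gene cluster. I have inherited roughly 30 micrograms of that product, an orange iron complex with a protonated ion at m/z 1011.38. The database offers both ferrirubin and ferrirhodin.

The annotation hangs on the product's geometry, and I lack the material for NMR. I could fragment the ion already in hand, but the two ferric isomers give similar spectra. What I need above all is the iron-free ligand, whose breakdown depends on geometry.

I will warm an aqueous portion with excess 8-hydroxyquinoline at 60 °C for half an hour. Those conditions were meant for milligrams, so I will hold the rest back. After five chloroform extractions, I will keep the water layer and desalt it on C18.

On infusion in positive electrospray, the mass should be 52.91 Da lower. I will isolate [M+H]⁺ at 958.47, avoiding metal adducts, and apply about 35% normalized collision energy in the trap. Higher and lower settings will tell me whether the pattern is stable.

What would convince me of trans? I want a prominent 828.399, meaning that an internal hydroxyornithine (130.074 Da) has been expelled with all three acyl groups left on the ion. It should sit in a busy spectrum that includes acylhydroxyornithine loss at 716.35. Weaker peaks at 759.39 and 629.31, where serine leaves with an acyl group or acylhydroxyornithine, would add support.

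For cis, I expect little besides 846.42, 734.37 and 622.32, as the acyl groups depart at 112.052 Da apiece.

I could fool myself at 828, because cis gives a little 828.410 by losing acyl plus water. I will ask for a resolving power near 100,000 and subtract fragment from precursor, which reduces calibration error. With only unit resolution, I would have to rely on intensity and the companion peaks.

I will tell the curator that the geometry was assigned by MS/MS and supports the enzyme's specificity only indirectly. The rule has few examples behind it, has no known mechanism, and is untested on mixed cis/trans molecules. If my spectrum falls between the patterns, the annotation waits for standards.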